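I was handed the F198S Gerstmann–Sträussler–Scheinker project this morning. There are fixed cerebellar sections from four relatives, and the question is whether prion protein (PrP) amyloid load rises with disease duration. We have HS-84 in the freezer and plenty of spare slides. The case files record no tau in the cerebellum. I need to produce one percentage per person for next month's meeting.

My instinct is to count everything bright as PrP, but absent tau doesn't justify that. HS-84 can miss F198S cores entirely while lighting their surroundings, probably amyloid-β. The evidence is slim, so I'll check each relative.

I'll stain adjacent sections with thioflavin S, HS-84, and antibodies to mid-region PrP and amyloid-β, including a dye-positive control. Thioflavin-positive, PrP-positive cores count even if HS-84 leaves them black. After excluding amyloid-β rims from the thioflavin masks, I'll report 100 × confirmed core area / sampled tissue area.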